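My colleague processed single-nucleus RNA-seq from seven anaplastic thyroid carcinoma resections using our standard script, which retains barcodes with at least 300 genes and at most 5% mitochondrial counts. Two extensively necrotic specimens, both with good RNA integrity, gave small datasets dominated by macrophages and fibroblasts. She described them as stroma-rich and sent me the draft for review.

The missing cancer cells may be among the rejected barcodes. Death within a tumor can raise mitochondrial fractions despite intact RNA, letting this script delete most of a specimen. Before accepting "stroma-rich," I would rerun it at about 50%, a working precedent rather than an optimum. Subcluster any high-mitochondrial group and inspect lineage, proliferation and inferred copy number. Seek confirmation through cleaved caspase-3 staining or a sharply bounded mitochondrial region in spatial data, since both bypass nuclear isolation. Restore supported populations, exclude unidentifiable low-complexity ones, and report composition both ways.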